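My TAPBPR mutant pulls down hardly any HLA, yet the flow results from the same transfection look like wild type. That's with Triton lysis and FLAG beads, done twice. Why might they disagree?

Most likely the mutant binds HLA more weakly, well enough to work in cells but too weakly to survive Triton and washing. A pulldown needs a lasting complex, whereas rescue may need only brief contact. I'd consider these explanations in order:

1. The complex dissociates during the pulldown. Try 1% digitonin for lysis and 0.1% in the washes, keep everything cold, bind for one to two hours, and do three quick washes. If that fails, crosslink the cells in PBS with about 1 mM DSP for 30 minutes, quench with Tris, and then lyse.

2. Your flow assay doesn't require binding to folded HLA. With its native transmembrane domain and tail, even TN6, which loses that binding, can rescue HLA-A\*02:01 in tapasin-knockout cells, probably by chaperoning nascent molecules. If that is your setup, retest with the luminal domain on the HLA-G transmembrane domain, which lets it reach the surface. Check that wild type rescues and TN6 fails in that format before judging your mutant.

3. Overexpression hides a real defect in the flow assay. A weakened mutant can still saturate rescue when it is abundant. Titrate both plasmids over a 30-fold range, keeping total DNA constant, and see whether they separate at low doses.

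4. You are capturing less mutant protein. Lower expression, poor extraction or tag loss would all reduce HLA recovery. Blot FLAG in the input, unbound fraction and eluate, and normalize HLA to captured TAPBPR. If capture is poor despite good input, try moving the tag.

Start by reprobing your existing blots for FLAG, since that is quickest. If bait recovery is equal, split your next transfection between Triton and digitonin, with wild type and empty vector in both, and run the flow titration alongside. Eluting with FLAG peptide helps keep antibody heavy chain from obscuring TAPBPR and HLA, which run nearby.

If gentle lysis restores binding and rescue remains normal at low doses, both results are right: the mutation destabilizes the complex while sparing the function you are measuring, which may be chaperoning rather than peptide editing.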